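One hydroxyl group separates tyrosine from phenylalanine. Remove it from the tail of a bacterial kinase controlling polysaccharide output, and you prevent phosphorylation, but probably also break a contact between subunits. Your supposedly unphosphorylated protein can then act phosphorylated.

Alanine can mislead you too. Put it at phosphorylation sites in the repair protein 53BP1, and a partner binds less well, probably because it touched those very residues. Either way, you ordered one change and received two.

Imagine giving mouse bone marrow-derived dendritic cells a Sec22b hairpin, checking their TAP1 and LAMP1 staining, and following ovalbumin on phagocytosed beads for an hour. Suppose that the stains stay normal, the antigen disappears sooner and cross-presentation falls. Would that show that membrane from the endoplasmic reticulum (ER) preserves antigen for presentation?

Again we are equating a component with one task, so any other casualty enlarges that task's apparent importance. The hairpin is our substitution, ER delivery our phosphate, and storage endosomes our broken contact, though only the logic carries over.

Those IRAP/syntaxin 6 endosomes can be almost gone behind exactly these normal stains, on evidence from a single hairpin. IRAP loss alone gives faster maturation and poorer cross-presentation, so your result would fit either account.

Before choosing, image IRAP and syntaxin 6 at fixed settings, and plot each against the Sec22b left in the same cell. If they sink together, measure phagosomal calnexin and maturation separately, ideally beside IRAP-knockout cells. An IRAP inhibitor won't do, because it leaves maturation apparently unchanged.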